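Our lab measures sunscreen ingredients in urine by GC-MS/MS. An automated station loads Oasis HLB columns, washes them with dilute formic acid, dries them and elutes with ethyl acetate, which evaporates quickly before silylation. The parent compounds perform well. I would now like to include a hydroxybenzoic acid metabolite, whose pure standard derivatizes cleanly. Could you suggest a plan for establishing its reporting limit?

Start by extracting your complete panel on two sorbent chemistries side by side, such as HLB and Bond Elut Plexa. Give each one blanks, three portions of pooled urine fortified before loading, and three fortified in the eluate ahead of evaporation and silylation. Use a labeled analog if the pool contains the metabolite. Percent recovery is 100 times the first set's mean area divided by the second's.

Good results for the parents offer little assurance. After an acidic wash, ethyl acetate may bring only about a tenth of certain phenolic acids off HLB, and that loss occurs whichever instrument follows. Plexa can give nearly complete recovery of such a compound, although the advantage can flip for polar neutrals. Few data support these expectations, so let your own measurements decide.

If recovery is poor, examine the flow-through, the wash and a further methanol elution to distinguish weak retention from incomplete release. Change the sorbent or eluent accordingly. Only then should you choose fortification levels, check matrix effects and low-level precision, and set the reporting limit.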